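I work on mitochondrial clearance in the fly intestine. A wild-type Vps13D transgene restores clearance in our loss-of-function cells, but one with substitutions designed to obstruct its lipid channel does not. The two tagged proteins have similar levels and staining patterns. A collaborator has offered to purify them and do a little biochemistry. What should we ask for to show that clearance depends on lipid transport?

Ask first for a comparison of membrane tethering across a range of protein concentrations. Your collaborator should attach one membrane population to beads and measure how much fluorescent liposome each protein brings down. Low doses matter most, because excess protein can mask weak binding. Include beads with no added protein, especially with native vesicles, which can bind liposomes unaided.

The reason is that bridge-like proteins both connect membranes and carry lipid, and your substitutions could disturb either job. Normal staining shows arrival at a membrane without showing capture of its partner. This concern comes from a single brief in vitro observation on ATG2A mutants, so it may or may not hold for yours.

Next, request a dequenching transfer assay using the same lipid mixture, vesicle sizes and binding partners. Alone it would be ambiguous, as fewer contacts also mean less transfer.

If the mutant tethers normally but cannot transfer, you can argue that clearance requires transport. If tethering drops too, report that these residues are necessary and that the two contributions remain unresolved.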